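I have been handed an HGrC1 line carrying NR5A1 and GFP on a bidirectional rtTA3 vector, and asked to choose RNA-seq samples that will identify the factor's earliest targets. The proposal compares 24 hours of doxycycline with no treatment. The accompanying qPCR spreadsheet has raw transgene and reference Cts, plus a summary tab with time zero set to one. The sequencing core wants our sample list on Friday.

The target list depends on the two groups differing in NR5A1, so I need to know what is driving it in the untreated cells. HGrC1 was made with Tet-Off machinery and retains tTA. That should hold my promoter on without drug, while doxycycline would replace it with rtTA3. I therefore expect plenty of NR5A1 in both groups. The proposed comparison could miss real targets and return mainly responses to doxycycline.

Continuous expression from this kind of vector has support in HGrC1. A flat drug response and growth effects are inferences, so I will measure them.

First, I will go through the derivation and write down every regulator, including what controls the immortalizing genes.

Second, I will set up parental cells with a Tet reporter that lacks rtTA. Strong activity that drops with drug would indicate tTA. If I use PCR too, it must be on parental cells to avoid detecting the related rtTA3.

Third, I will work from the raw Cts, since the summary tab erases the baseline. I need treated and untreated samples at 0, 24 and 48 hours, and will fill any gaps. Transgene Ct minus reference Ct gives ΔCt, and 2^(untreated ΔCt − treated ΔCt) gives induction. Roughly one, with abundant RNA and green untreated cells, suggests it was on all along. Roughly one with little RNA sends me back to delivery or activation.

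Fourth, I will compare parental growth with and without doxycycline. Shutting down immortalizing genes could fill my list with cell-cycle transcripts.

Finally, if tTA is active, I will change the submission. Several NR5A1 clones against identically selected GFP-only clones would show sustained effects. Early targets require a real starting point, so I will propose transient transfection with a matched GFP control, or a cumate switch. Friday's list should wait for that decision.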